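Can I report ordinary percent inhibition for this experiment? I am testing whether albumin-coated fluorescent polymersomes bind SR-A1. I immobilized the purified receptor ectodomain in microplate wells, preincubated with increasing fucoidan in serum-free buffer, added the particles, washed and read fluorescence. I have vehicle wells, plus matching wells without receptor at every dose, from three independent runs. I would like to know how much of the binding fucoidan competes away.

Yes, the ordinary calculation fits. Fucoidan competition becomes harder to read when the signal is uptake by living macrophages. In serum-free RAW 264.7 cells, a saturating dose can raise uptake of protein-free polymersomes, so its effect on coated ones has to be judged against that rise. Your wells contain purified receptor, and there is no cellular uptake to enhance.

At each dose, subtract the matching receptor-free signal to obtain specific binding. Then calculate:

Percent inhibition = 100 × (1 − specific binding with fucoidan / specific binding with vehicle).

Do this separately for each run and plot the values against log concentration. If the curve has clear upper and lower plateaus, fit it and report the maximum inhibition and IC50, with their variation across runs. State the particle concentration, since the IC50 can depend on it.

A dose-dependent decline supports competition between fucoidan and your particles for SR-A1. Describe the result as binding, because whether that receptor internalizes the particles in a cell is a separate question.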